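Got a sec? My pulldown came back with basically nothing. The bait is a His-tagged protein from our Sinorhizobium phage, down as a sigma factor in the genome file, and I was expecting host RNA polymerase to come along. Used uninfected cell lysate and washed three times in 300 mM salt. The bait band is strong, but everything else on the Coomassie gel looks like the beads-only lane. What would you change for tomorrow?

I'd lower the salt and test for polymerase by western, but first spend ten minutes checking that the bait really is a sigma factor. Phage annotations are often inherited from weak hits, and even a strong hit can be to a misnamed family, so run HHpred against PDB and look for convincing coverage of the sigma core-binding region. If only a helix-turn-helix matches, it may just bind DNA. If the structural hits and neighboring genes agree on another function, rethink the expected partner before repeating.

If it holds up, I'd do this tomorrow:

1. Bind and wash in 100 to 150 mM salt with 10 to 20 mM imidazole, 5% glycerol and 0.05% Tween 20. Use three quick washes and keep one 300 mM sample for comparison.
2. Use concentrated, nuclease-treated log-phase lysate, around 2 to 5 mg protein, for 1 to 2 hours at 4 °C. The bait has to compete with host sigma for core.
3. Blot input, flow-through, first wash and eluate with a cross-reactive RpoB antibody, or silver stain and look for the large subunits near 150 kDa. Coomassie can miss modest recovery.
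4. Include tagged host RpoD as a positive control if you have it.

Polymerase in the wash but not the control wash suggests weak binding. If RpoD works and your bait doesn't, try infected lysate, since it may need a phage partner, then move the tag to the other end. Mass spectrometry of bait and control eluates is the best fallback.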